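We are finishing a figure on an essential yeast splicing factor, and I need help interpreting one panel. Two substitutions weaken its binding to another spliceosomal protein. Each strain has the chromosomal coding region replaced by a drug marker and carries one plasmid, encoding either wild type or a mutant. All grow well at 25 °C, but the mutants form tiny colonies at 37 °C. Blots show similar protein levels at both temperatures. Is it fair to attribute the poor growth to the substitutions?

Colony size in a complementation test reflects all the versions of the protein that the cell contains. When one is a heat-inactivated chromosomal product, it may crowd a weak binder off its partner or, in a self-assembling protein, cover for a faulty subunit. Labs disagree about how generally this happens, so in such a host you would check by removing that product.

Your chromosomal coding region is already gone, and each strain has just one plasmid. The protein being scored is the only version present, so the straightforward interpretation holds.

Finish the panel in the normal way. Adjust cultures of three independent isolates per construct to equal density, spot tenfold dilutions, and incubate duplicate plates at 25 °C and 37 °C. Keep wild type on every plate and photograph the strains together.

You can say that the substitutions cause a temperature-sensitive growth defect without lowering protein abundance. Weakened binding is a plausible mechanism, although the plates alone do not prove that it is responsible.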